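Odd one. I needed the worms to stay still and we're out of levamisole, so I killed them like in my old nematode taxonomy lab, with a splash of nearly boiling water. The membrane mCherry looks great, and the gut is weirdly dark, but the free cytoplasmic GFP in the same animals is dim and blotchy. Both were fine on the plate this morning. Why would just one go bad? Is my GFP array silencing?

It's almost certainly the hot water. Silencing wouldn't remove GFP that was already there this morning, and it usually shows up over generations.

The difference is most likely where the two proteins sit. GFP and mCherry can both stay fluorescent through brief heating, but reporters anchored in a membrane generally keep their brightness and position, while soluble ones go dim or blotchy, perhaps by leaking out or clumping as the cytoplasm coagulates. The dark gut fits too, assuming you mean in fluorescence, because heat nearly eliminates the granules' green and red autofluorescence. The mechanism is unknown, but it's useful when granules hide a membrane reporter.

To confirm, put a few live siblings from the same plate in M9 and look with the same settings. Smooth, bright GFP settles it. Only if those are also patchy would I consider the array, where whole cells missing signal suggests mosaicism. In that case, pick bright animals to propagate or thaw a fresh stock.

The cooked worms are unlikely to recover their GFP pattern, so mount new ones in one of these ways:

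- Sodium azide at 10 to 25 mM in M9 on a 2 to 3% agarose pad is the easiest substitute for routine pictures. It works within minutes, but it's toxic and blocks respiration, so image promptly and avoid it for mitochondria or trafficking.
- About a microlitre of 0.1 micron polystyrene beads on a 10% agarose pad holds worms without drugs, which is better for physiology.
- Chilling the slide on a cold block for a few minutes buys time for a quick snapshot.
- If you want them dead, fix in 4% formaldehyde in PBS for 15 to 30 minutes and wash well. GFP usually survives, a little dimmer.

Tetramisole also substitutes directly for levamisole, if a neighbour has some. Today's mCherry images may well be usable, but check their pattern and brightness against live siblings before quantifying. Heat rounds the gut lumen and seems to collapse the excretory canal, so study those shapes live.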